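Read hastily, insulin measurements suggest that culture improves on a donor's pancreas. But slices tested on the day of cutting respond weakly to glucose, probably from passing stress, and need a day's rest to give a fair baseline.

Likewise, you might take stress transcripts in tissue dissociated on ice to be native. Yet chilled cells still switch on heat shock genes while being separated for sequencing. In both cases, we credit the tissue with something our preparation provoked.

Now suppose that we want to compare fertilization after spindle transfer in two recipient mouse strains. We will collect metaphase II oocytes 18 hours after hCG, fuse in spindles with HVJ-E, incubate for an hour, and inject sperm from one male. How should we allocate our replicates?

Again we disturb cells just before testing them, and replication cannot average away their reaction. Our cutting is aspiration and fusion, which can activate an oocyte, probably through calcium entry. The more easily triggered strain would simply look less fertile. And unlike the slice, this cell isn't restored by resting: the hour lets meiosis proceed without sperm.

So inject the intact recipient first, give it 5–10 minutes in 2.5 µM cytochalasin B at once, then exchange spindles, fuse quickly and wash. That can hold fertilization near injection-only levels. Not every laboratory sees a benefit, so spend your first sessions comparing orders, with about 80 age-matched oocytes each. Then replicate across days, including both strains and their injection-only controls every day.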